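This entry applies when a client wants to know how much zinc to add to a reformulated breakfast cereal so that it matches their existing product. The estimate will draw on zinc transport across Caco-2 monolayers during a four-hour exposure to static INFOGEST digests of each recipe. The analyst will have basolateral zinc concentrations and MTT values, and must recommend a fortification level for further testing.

1. Digest water beside the cereals, to help distinguish effects of the digestive fluids from those of the food. Clarify everything at 4,500 × g for 10 minutes at 4°C.
2. Ultrafilter at 3 kDa (4,000 × g, 60 minutes, 4°C). This is the key step, because 10 kDa filtrates at 1:10 reduce transepithelial resistance (TEER) within 2–4 hours. Leakage could inflate transport and lead us to recommend too little zinc.
3. Assay zinc in the supernatant and filtrate, as the membrane may retain some.
4. Sterilize at 0.22 µm and dilute 1:10 in DMEM without serum or phenol red.
5. Log TEER at 0, 2 and 4 hours, then perform MTT. Viability alone usually misses the damage, and an endpoint reading can miss a temporary leak.
6. Divide each well's later-to-initial TEER ratio by that of equally washed medium-only wells. Both time points and viability must meet 80% of control.
7. Qualify every recipe on our cells, since laboratories' results are mixed and some foods fail even at 3 kDa. Dilute and retest failures, and base the recommendation on passing digests with sufficient zinc recovered.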